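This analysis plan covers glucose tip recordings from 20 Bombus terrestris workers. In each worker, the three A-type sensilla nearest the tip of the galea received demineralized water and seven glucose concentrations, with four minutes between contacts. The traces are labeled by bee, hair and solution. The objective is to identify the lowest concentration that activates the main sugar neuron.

**Baseline.** Water becomes a misleading reference when a dataset includes sensilla 4–6. Their stronger water firing is inseparable from the main sugar neuron's and fades as solute is added, so comparison with the blank understates the sugar response. All recordings here come from sensilla 1–3. We will therefore retain every hair and use the ordinary comparison with water, without further correction.

**Outcome.** We will count spikes during the second that begins 0.1 seconds after the contact artifact. Single spikes and bursts with 5–10 ms spacing will be assigned to the main neuron. Doublets closer than 2.5 ms will contribute only one spike.

**Model.** Each contact will supply one observation to `spikes ~ concentration + (1|bee) + (1|bee:hair)`, with concentration categorical. Residual diagnostics will guide the error distribution. The seven contrasts against water will receive a Holm correction.

**Reporting.** We will state the lowest concentration with significantly more spikes than water and the next lower concentration tested. Conclusions will apply to these sensilla and will not be extended to feeding behavior.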